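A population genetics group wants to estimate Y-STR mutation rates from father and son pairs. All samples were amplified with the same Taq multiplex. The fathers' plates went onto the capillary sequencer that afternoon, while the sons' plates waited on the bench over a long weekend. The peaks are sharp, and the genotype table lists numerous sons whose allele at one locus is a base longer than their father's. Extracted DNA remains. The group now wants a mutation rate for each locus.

STR peaks arise when Taq copies an allele and adds an untemplated A, giving length N. In unquenched product it can add a second base, even at 4°C, giving N+1.

**1. Can the mismatches be counted as mutations?**

Not yet. At room temperature, N+1 can replace N within days, leaving one convincing peak. Only the sons' products waited, so storage could mimic mutation and inflate the rate.

**2. How should the group obtain reliable counts?**

Reamplify the sons, run aliquots immediately, and divide confirmed mutations by the pairs typed at each locus. Straight after cycling, freeze the remainder at −20°C, or add three volumes of formamide or EDTA to about 3 mM. Avoid surplus Taq and prolonged final extension, which encourage the second addition. Reheating old product cannot remove it.

**3. How can they check the explanation?**

Hold untreated and stabilized aliquots for an equally long weekend, then calculate H(N+1)/[H(N) + H(N+1)] from peak heights. A rise confined to untreated aliquots supports continued enzyme activity. This check matters because evidence is limited and some kits are unaffected.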